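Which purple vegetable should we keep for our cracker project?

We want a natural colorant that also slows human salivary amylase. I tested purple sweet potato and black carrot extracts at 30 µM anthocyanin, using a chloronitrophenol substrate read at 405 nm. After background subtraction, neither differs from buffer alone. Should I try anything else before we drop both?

Most people would raise the dose and add more color blanks. Above roughly 50 µM, however, the pigment overwhelms the reading. Blanks also leave a problem untouched: black carrot material can make product release look faster than it is, cancelling out real inhibition. Accompanying compounds may strengthen the product's absorbance, though that is unproven, and a well without enzyme has no product to reveal it.

Follow the reaction's heat instead. In an isothermal titration calorimeter at 37 °C, inject amylase once, to about 5 nM, into 1 mM substrate. Run it without extract, then with each extract at 100 µM and 30 µM anthocyanin, recording until the signal returns to baseline. An inhibitor lowers the starting power and stretches out the reaction while leaving total heat about the same. If that happens at 30 µM, where your plate showed nothing, choose your colorant from the heat data.

Labs report mixed results, and the masking may not apply to sweet potato or your enzyme, so test each extract. Either could really be inactive.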